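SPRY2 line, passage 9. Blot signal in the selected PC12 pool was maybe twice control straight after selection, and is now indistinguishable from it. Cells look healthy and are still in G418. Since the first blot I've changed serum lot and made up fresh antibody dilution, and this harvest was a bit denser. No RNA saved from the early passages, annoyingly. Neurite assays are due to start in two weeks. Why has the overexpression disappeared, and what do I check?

Most likely the pool has drifted towards cells that express little SPRY2. It restrains growth factor signalling, so low expressers can take over, and viral promoters can also become silenced. G418 only requires the resistance gene to stay active. Starting from twofold, it wouldn't take much loss to erase the difference.

The next possibility is that endogenous SPRY2 has risen and masked the transgene. It is induced by ERK signalling, so serum lot, density and time since feeding all matter. Conversely, a working transgene might dampen ERK and lower endogenous SPRY2, leaving the total unchanged. It's also possible that the original twofold was blot variation. The fresh antibody dilution is the least likely cause if the control band looks as it did before.

This week, plate the pool and control at matched density, with an early vial if you froze one. Harvest in triplicate, both in normal medium and after a night in 0.5 to 1% serum. Run any leftover early lysate alongside, and probe for the tag if there is one. Also do transgene-specific qPCR, with one primer in transcribed vector sequence, DNase treatment and no-RT controls. You don't need early RNA to see whether it is expressed now.

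If the difference returns in low serum, the transgene was being masked and you can proceed under those conditions. Little transgene RNA means silencing or loss, and more G418 is unlikely to help. Plenty of RNA without extra protein points to feedback or turnover, and four hours of 10 µM MG132 should reveal the latter. For feedback, look for less endogenous Spry2 mRNA using UTR primers, and weaker phospho-ERK and Egr1 responses to NGF or FGF. A pool that makes the transgenic protein and reproducibly dampens those responses is usable even without extra total SPRY2. With a tag, staining will also show whether a positive minority remains.

Given your deadline, thaw early cells today if you have them, and use them within a few passages. In parallel, prepare a transient transfection of SPRY2 or empty vector with GFP at about 4:1. Add 50 ng/ml NGF the next day and score neurites in green cells, blinded, after three days. That will be ready in time, whereas new clones won't. For the longer term, I'd make a doxycycline-inducible line.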